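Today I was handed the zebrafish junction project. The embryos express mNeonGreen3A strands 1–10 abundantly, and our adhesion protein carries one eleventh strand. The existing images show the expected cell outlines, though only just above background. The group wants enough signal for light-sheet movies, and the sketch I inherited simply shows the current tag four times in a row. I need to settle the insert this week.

I shouldn't copy that tag unchanged, since four native strands would probably cling together and add little light. I'll cut each back to residues 1–13, losing the dispensable aspartate and both tail methionines. Then I'll append either one aspartate or two, with and without swapping phenylalanine 12 for tyrosine. The spacers stay. A lone tag can't show me trouble between repeats, so I'll compare four-copy fusions against the unedited four-copy fusion, normalized to a reference from the same transcript. The sticking is only predicted, and HeLa behavior may not transfer, so I'll measure in embryos.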